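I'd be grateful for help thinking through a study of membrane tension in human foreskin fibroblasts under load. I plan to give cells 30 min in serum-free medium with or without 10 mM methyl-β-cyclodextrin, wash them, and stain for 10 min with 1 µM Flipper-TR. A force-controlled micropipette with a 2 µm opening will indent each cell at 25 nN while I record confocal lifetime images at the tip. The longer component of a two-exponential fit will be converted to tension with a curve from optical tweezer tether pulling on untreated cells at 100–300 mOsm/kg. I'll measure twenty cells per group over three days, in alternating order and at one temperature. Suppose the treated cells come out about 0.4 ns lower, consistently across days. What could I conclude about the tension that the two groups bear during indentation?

Flipper-TR reports how strongly surrounding lipids flatten the probe. Tension alters that packing, but so does composition, and a lifetime-to-tension curve holds only for the composition on which it was measured.

Treatment with 10 mM methyl-β-cyclodextrin for 30 minutes removes a substantial share of plasma membrane cholesterol, loosening packing and shortening the lifetime even at constant tension. Little will be restored during a wash and a brief stain. To explain the result, this effect need only reach 0.4 ns. Ordered, cholesterol-rich membranes and disordered ones differ by a nanosecond or more, so a shift of roughly several tenths is entirely plausible here. It would also reproduce across days.

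Subtracting each cell's resting lifetime would remove the offset, but the slope can change too, because the probe's response in cells depends partly on tension-driven reorganisation of lipid domains. Nor does equal indentation force ensure equal tension, since depletion can alter cortical stiffness and membrane attachment.

The supported conclusion is therefore that the probe's environment differs, most likely because cholesterol was removed. The untreated curve would report lower tension in treated cells, but their true tension could be lower, equal or higher. Comparing the groups requires a separate osmotic and tether calibration in depleted cells, with lifetimes recorded before and during indentation in each cell. Tether forces also need care, because depletion can change bending rigidity and cortex adhesion. Cholesterol-loaded cyclodextrin would provide a useful control for effects unrelated to cholesterol loss.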